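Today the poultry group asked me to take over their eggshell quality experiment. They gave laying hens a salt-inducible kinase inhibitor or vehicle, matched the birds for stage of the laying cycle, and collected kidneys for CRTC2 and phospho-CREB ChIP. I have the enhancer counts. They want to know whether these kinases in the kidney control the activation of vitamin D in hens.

A hen has parathyroid glands, so even a hormone-sized response could come from extra parathyroid hormone (PTH). In mice, YKL-05-099 can boost both PTH and enhancer phospho-CREB, whereas SK-124 can bring in CRTC2 and boost neither. That picture varies between labs, and I must test it in birds.

Before crediting kidney kinases, I need PTH and FGF23 sampled between half an hour and a day, harvest included. I also need a chemically unrelated inhibitor that recruits CRTC2 with PTH unchanged. I will provisionally call shared effects on-target, and those seen only with PTH injection and a PTH-raising drug indirect.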